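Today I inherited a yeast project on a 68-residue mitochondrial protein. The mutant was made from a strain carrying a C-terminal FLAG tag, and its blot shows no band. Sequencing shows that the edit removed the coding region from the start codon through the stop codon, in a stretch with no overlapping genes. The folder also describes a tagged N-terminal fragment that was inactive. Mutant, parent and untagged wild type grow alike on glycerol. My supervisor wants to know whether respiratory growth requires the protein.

My first question is what this strain can still make. A missing band and an inactive tagged fragment would be weak evidence if the mutation were a premature stop. That kind of allele can leave a short, working peptide that the blot misses, and adding a tag to test the peptide can destroy its activity.

Here the entire coding region is gone. There is no upstream peptide to translate and no internal start to use, so this strain is already a null. The fragment experiment has no bearing on the answer, and I need no further constructs.

I can read the growth data in the ordinary way. I'll confirm that the curves came from independent cultures grown side by side, estimate doubling times and final densities, and report the differences from wild type with confidence intervals. Provided those intervals exclude a defect large enough to matter, I'll write that the protein is dispensable for growth on glycerol under the conditions tested, and give the medium and temperature.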